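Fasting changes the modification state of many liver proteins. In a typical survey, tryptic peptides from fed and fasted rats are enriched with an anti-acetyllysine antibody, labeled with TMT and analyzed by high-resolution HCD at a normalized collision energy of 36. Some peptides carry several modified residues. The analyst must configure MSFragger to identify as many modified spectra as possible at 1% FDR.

A search chosen hastily from the collision energy alone would assume a loss that does not occur. At this energy, phosphoserine and phosphothreonine mostly shed their phosphate, which is why they are best searched purely as labile mass offsets. These peptides, however, carry acetyllysine, a stable amide that remains on the backbone fragments. The conventional search is therefore appropriate. Specify 42.01057 as a variable lysine modification, make TMT variable on lysine because acetylated residues cannot be labeled, allow extra missed cleavages and validate as usual.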